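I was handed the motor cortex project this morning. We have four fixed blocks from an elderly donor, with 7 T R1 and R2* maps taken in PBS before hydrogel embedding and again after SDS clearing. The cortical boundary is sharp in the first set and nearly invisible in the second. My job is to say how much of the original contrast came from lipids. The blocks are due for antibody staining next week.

I need to postpone that staining. A simple subtraction would credit lipids with everything, yet clearing can also triple a block's volume. The remaining protein would then be spread through much more water, even after PBS washes.

I will equilibrate the blocks in 47.5% 2,2′-thiodiethanol (TDE) until size and rates settle, then rescan them beside a vial of the solution. That should restore roughly their starting size, which I will verify for grey and white matter separately. If the boundary partly reappears, I cannot claim that lipids supplied nearly all the contrast.

For each rate, I want C = R(white) − R(grey), followed by 1 − C(after)/C(baseline). My table will show that loss for both PBS and TDE.

Neither column will isolate lipid. TDE affects relaxation and has its own signal, so I must examine the vial and echo decays. I also need adjacent tissue checked for lost iron and leftover lipid. Support for the recovery is only qualitative, so I will measure it for each rate without assuming a size.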